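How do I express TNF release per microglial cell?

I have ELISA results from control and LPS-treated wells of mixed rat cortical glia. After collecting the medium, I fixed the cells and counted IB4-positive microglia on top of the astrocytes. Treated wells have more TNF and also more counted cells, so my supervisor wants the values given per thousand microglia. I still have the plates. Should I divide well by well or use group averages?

Divide well by well, but recount first. IB4 can miss ramified microglia against an astrocyte background while readily showing round, activated ones. Your control denominator is probably too small, which inflates control TNF per cell and shrinks the apparent LPS effect. If you found half the control microglia and all the treated ones, you would halve the true fold change.

Restain those wells for Iba1 or CD11b in a separate color, with a nuclear counterstain. In at least ten random fields per well, selected without the lectin channel, count all nuclei belonging to antibody-positive cell bodies. Multiply the density by the growth area to obtain N, then calculate:

TNF per thousand microglia = 1,000 × concentration × medium volume / N.

This assumes that microglia supply most of the TNF. Report round, IB4-bright cells separately as a share of the total.

Avoid borrowing a correction factor, since the evidence for this undercount is descriptive. You can measure your own by scoring control fields for lectin before viewing the antibody.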